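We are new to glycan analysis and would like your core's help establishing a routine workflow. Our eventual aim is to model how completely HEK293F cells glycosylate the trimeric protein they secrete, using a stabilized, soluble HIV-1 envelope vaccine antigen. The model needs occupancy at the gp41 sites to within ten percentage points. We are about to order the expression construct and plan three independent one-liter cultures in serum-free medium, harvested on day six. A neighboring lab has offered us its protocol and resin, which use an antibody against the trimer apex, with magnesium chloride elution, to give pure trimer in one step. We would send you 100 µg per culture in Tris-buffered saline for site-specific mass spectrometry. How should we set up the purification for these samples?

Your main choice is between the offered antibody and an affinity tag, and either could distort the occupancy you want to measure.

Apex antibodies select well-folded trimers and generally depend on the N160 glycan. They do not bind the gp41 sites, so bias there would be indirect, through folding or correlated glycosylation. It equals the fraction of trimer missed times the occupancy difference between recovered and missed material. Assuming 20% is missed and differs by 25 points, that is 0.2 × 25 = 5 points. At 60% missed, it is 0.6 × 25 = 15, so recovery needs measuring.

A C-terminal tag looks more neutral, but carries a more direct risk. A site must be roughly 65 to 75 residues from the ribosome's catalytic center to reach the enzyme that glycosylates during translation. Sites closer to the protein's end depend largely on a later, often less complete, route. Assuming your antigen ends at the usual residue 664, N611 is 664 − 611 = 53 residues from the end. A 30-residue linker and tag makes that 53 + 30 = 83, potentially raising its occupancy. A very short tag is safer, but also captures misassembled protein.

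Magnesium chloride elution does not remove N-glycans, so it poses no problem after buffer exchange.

Which of the two biases can you limit by design? Six histidines put N611 only 53 + 6 = 59 residues from the end, still short of that range, and size exclusion removes most monomers, dimers and aggregates. Imperfectly folded trimers would remain, but your model concerns all secreted trimer, so they belong in the sample. The antibody's selectivity, by contrast, is how it works. I know neither the fraction it misses nor how that fraction differs, so I cannot promise ten points, and replicate cultures would simply repeat the error.

Order the construct with a C-terminal six-histidine tag and no long linker. Keeping the three harvests separate, dialyze each into binding buffer, purify it on nickel resin, and run size exclusion in Tris-buffered saline. Pool the entire trimer peak and send us 100 µg of it.

On the first run, also pass a portion over your neighbors' resin, so that we can compare the routes site by site. Use the tag-purified values in your model. I am reasonably confident that they will be more representative, although the size of the difference has to be measured.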